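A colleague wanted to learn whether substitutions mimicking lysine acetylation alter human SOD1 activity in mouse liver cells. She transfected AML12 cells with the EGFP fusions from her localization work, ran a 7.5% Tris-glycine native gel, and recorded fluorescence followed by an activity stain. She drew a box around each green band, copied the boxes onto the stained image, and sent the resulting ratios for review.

Those boxes probably include mouse SOD1, which is invisible by fluorescence and runs too near SOD1-EGFP on this gel for reliable densitometry. Its contribution could make an impaired mimic look healthy. She should repeat the measurement with tdTomato fusions, reserving EGFP for localization and denaturing blots. Support for that switch is qualitative and comes from one cell line, and her substitutions alter charge, so she must check every fusion position for clearing in untransfected and inactive-fusion lanes. Once those positions are blank, she can divide background-subtracted fusion clearing by fluorescence and normalize to wild type.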